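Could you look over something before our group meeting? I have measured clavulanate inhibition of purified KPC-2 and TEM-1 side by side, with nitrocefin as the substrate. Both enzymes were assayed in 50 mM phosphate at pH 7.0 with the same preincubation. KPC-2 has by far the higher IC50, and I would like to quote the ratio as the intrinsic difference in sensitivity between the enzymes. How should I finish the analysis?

Quoting that ratio now would probably exaggerate the difference severalfold. Phosphate is a competitive inhibitor of KPC-2, with a Ki close to 7 mM, and pushes its IC50 upward, whereas TEM-1 is hardly affected. Sharing a buffer therefore does not cancel the error. Retitrate both enzymes in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0, and take your ratio from those data. To confirm the cause, repeat across 10 to 100 mM phosphate, using NaCl to hold ionic strength fixed. Expect the KPC-2 value to rise with phosphate.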